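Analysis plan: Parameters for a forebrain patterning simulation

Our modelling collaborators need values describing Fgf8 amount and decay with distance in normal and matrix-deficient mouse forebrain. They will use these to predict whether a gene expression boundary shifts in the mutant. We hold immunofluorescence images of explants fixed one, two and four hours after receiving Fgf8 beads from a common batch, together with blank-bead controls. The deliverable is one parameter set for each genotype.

The usual choice would be to mask the beads and fit the latest profiles as the most settled. However, mutant tissue may deplete its beads. The simulation would then treat a failing source as a tissue property and could predict a false boundary shift.

We will therefore select the data by source strength.

1. Measure a thin band just inside every bead's edge at a common, unsaturated exposure, and subtract blank-bead background.
2. Compare these readings by genotype and time, using two-way ANOVA with confidence intervals. Report any depletion and retain only times with matching beads.
3. At those times, measure background-subtracted 10 µm rings to 200 µm, scaled to one control reference. Export areas and decay parameters, choosing an exponential or power law from the residuals.
4. Label parameters as steady-state only if successive profiles agree within that genotype.

Late profiles will not be rescued by dividing by bead signal, because they also reflect earlier release. Not every mutant depletes beads, so all times may qualify. If none does, we will tell the modellers that these images cannot isolate tissue parameters.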